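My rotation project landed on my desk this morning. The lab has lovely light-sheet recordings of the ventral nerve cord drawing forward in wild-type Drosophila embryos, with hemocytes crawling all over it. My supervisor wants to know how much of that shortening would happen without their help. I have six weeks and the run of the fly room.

Most people would reach for RacN17 to keep hemocytes off the cord, and it does sound gentler than killing them. Yet they'd sit in the head pouring out collagen IV. I'd expect bulging guts, misshapen cords and almost no shortening, and I'd be crediting that extra injury to their normal job.

So I'll use a serpent allele that never makes hemocytes, over a marked balancer, with a cord reporter that needs no GAL4. Before trusting it, I'll stain at stages 13–14 and later, searching heads as carefully as trunks. Collagen should be reduced on the cord without collecting up front.

From stage 15, I'll record tail position and length every five minutes for twelve hours, comparing fast and slow phases with same-age siblings. Herniated, kinked or severed specimens get tallied and analyzed apart.

My answer will be 1 − S(mutant)/S(sibling), where S is the decrease in length over the original length. It won't single out collagen. Support for the trapping bias is still sparse, so a RacN17 cross alongside would be a worthwhile check.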